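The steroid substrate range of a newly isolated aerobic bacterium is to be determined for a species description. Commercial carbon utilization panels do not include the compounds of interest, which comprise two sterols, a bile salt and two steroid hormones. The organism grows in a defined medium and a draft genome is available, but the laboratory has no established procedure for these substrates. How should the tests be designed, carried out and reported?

Test each steroid as the sole carbon and energy source in the defined liquid medium, and score utilization only when growth is accompanied by substrate loss.

1. Prepare the substrates in glass. Use about 1 mM for sterols, 1 to 2 mM for the bile salt and 0.5 mM for hormones. Add the bile salt from a filter-sterilized aqueous stock. Dispense the others in solvent into sterile vessels and evaporate completely, since residual solvent can support growth.
2. Inoculate three independent cultures with washed cells to an OD600 of about 0.02. Shake at the optimum temperature, with separate vessels for harvest at zero, one, two and four weeks, and earlier if growth is rapid.
3. Include a no-carbon control treated with evaporated solvent, uninoculated substrate, a known growth substrate and a known degrader. Also combine each steroid with the known growth substrate to reveal toxicity or removal that needs a second substrate, and retest inhibitory compounds at a lower concentration.
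4. Measure growth as total protein, because steroid particles distort optical density. Confirm positives through two successive transfers to exclude carryover.
5. Measure depletion by extracting whole cultures with ethyl acetate and an internal standard. GC suits sterols, and HPLC or GC suits hormones. The bile salt can be measured in the supernatant by LC-MS or an enzymatic assay.
6. Retest each negative sterol or hormone with about 0.5 to 1% methyl-beta-cyclodextrin and, separately, 0.05 to 0.5% tyloxapol, each with and without the known growth substrate. Use levels the strain tolerates, alongside matching steroid-free and uninoculated controls. Some strains, notably actinobacteria, need a carrier, and the two are not interchangeable. Neither solubility nor growth on another steroid predicts this, so a strain that uses a sterol unaided may still need a carrier for a more soluble hormone. One reproducibly positive condition is enough.

Test the closest type strains in parallel if the results are to serve as distinguishing traits. Search the genome for steroid catabolic clusters by comparison with Rhodococcus jostii RHA1 and Comamonas testosteroni, but treat this as supporting evidence, since genes may be missing from a draft and a steroid may be used without a dedicated cluster.

Report each compound as utilized, weakly utilized, removed without demonstrated growth on it, transformed to accumulating metabolites, not detectably metabolized under the conditions tried or inhibitory, using thresholds fixed beforehand. State purity, concentration, delivery method, any carrier or second substrate, medium, temperature and duration for each result. Put the outcomes in the protologue and the protein and depletion data in the supplement.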